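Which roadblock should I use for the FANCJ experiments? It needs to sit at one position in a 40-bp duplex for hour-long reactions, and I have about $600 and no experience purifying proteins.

I'd use streptavidin bound to an internal biotin with a long spacer, such as PEG4. Everything can be bought, and it should fit your budget. On standard biotin-dT in a duplex, streptavidin can fall off unaided and mimic displacement, so if that's all you can get, use traptavidin, a slower-releasing variant. FANCJ can also displace streptavidin, so measure how much remains during the reaction.

Order an HPLC-purified oligo with the biotin near the middle of the duplex, on the strand FANCJ tracks along, and include a 5′ tail of about 20 nucleotides for loading. Incubate 1 nM annealed substrate with 100 nM streptavidin for 15 minutes at room temperature. The excess keeps each tetramer from collecting several DNAs. Check for a complete shift on a native gel.

Add about 1 µM free biotin after binding, just before starting the reaction, so that displaced streptavidin cannot rebind and look like a stable block. First check that the shift survives an hour of this at reaction temperature without FANCJ. Then run your time course with no-ATP and no-streptavidin controls. If unwinding drops, try adding FANCJ before streptavidin and ATP, in case the block hinders loading. If you use RPA, test it early because it helps FANCJ remove proteins.

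If displacement is what you want to study, you're set. If the block must survive but falls off or FANCJ clears it, switch to commercial HpaII methyltransferase trapped covalently at a 5-fluorocytosine in its recognition site. That also avoids protein expression, but the oligo costs more and crosslinking takes optimisation, so get a quote before spending the rest of your money.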